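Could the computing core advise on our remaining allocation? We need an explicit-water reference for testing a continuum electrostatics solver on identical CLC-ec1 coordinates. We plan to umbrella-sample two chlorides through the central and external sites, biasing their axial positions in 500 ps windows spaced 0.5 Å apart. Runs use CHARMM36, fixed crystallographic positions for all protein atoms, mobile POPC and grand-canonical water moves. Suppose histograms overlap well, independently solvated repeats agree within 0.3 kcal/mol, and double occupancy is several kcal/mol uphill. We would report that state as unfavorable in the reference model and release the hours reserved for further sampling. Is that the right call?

My first concern with 500 ps windows is the water. A chloride entering a buried site sheds some waters and may trap others, and histograms can overlap beautifully while every window keeps the wrong hydration. However, your grand-canonical moves let water enter and leave without diffusing through the pore, and independently solvated repeats agreeing within 0.3 kcal/mol make a hidden error of several kcal/mol unlikely.

Next, the ions could slip sideways, since only their axial positions are biased. At these sites, though, the narrow, rigid pore leaves few alternative positions. Lipids relax much more slowly than your windows, but they do not line the binding sites, so I would expect a small effect on the cost of adding a second ion.

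That leaves the protein. In the real transporter, movement and protonation of the gating glutamate, E148, strongly affect whether chloride can occupy the external site. Freezing the atoms in a nonpolarizable force field also removes the protein's own screening of the repulsion between ions. Double occupancy could therefore be much more favorable in reality than you find. But your claim concerns the reference model, and fixed coordinates are what make the solver comparison meaningful. Longer runs cannot recover motions that the model excludes. The consequence falls on the continuum setup, where the matching choice is a protein dielectric of 1, with the same charges and protonation states.

So yes, given those results, I am fairly confident that more sampling would leave the sign unchanged. Report double occupancy as unfavorable in the fixed-coordinate CHARMM36 reference and release the hours.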